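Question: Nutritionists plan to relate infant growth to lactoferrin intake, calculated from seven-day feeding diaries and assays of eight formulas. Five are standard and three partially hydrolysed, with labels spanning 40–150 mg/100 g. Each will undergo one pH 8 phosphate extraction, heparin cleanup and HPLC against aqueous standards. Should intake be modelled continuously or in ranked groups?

Model answer: Both models treat measurements from different materials as sharing one scale. Where preparation loses a fraction that depends on the material, even the ranking can be wrong.

If the hydrolysed formulas surrender less lactoferrin, infants drinking them will be assigned falsely low intakes, and an effect of formula type could pass for an effect of dose. This is possible rather than certain: plain phosphate often performs well, and the wide disagreement between labs over such formulas is unexplained.

Continuous intake preserves more information, but first requires a spike recovery check on all eight products, initially extracting twice in warm phosphate. For recoveries below 90%, change to pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together. Consider two or three extractions for products under 100 mg/100 g. As this recipe has only one lab's support, verify its recovery before calculating any intakes.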